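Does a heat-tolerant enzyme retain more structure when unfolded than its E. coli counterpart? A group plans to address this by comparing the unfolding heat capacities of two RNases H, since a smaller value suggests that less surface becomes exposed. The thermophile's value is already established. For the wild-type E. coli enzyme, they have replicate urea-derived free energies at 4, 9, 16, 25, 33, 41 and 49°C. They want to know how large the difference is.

The comparison rests on curvature. At the temperature of maximum stability, Ts, unfolding entropy is zero. With constant ΔCp and temperatures in kelvin, ΔS = ΔCp ln(T/Ts) and ΔH = ΔHs + ΔCp(T − Ts). Therefore:

ΔG = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]

Differentiating twice gives d²ΔG/dT² = −ΔCp/T.

Each measured ΔG, however, comes from assuming two states. In wild-type E. coli RNase H, that apparent value stops falling below 15°C, through an unexplained cysteine-dependent effect that survives reducing agent. Near 5°C, expect an excess of roughly 1 kcal/mol. Lifting one end of the arch reduces its curvature, so fitting everything underestimates ΔCp. That could conceal a real drop in ΔCp from the E. coli enzyme to the thermophile.

It follows that the group should fit 16–49°C first and predict the two colder values. They should omit and report those that deviate systematically beyond replicate and prediction uncertainty, keep any that agree, and confirm that ΔCp settles as the cutoff rises. Only that settled estimate belongs in the argument about residual structure.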